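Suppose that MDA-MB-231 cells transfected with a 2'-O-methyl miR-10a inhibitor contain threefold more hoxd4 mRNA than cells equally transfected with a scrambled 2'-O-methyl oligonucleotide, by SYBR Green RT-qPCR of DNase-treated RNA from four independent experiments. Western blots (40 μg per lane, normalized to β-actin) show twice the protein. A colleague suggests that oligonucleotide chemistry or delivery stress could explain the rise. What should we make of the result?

The result supports the conclusion that endogenous miR-10a represses hoxd4 in these cells, and that inhibiting it raises both the mRNA and the protein. The colleague's suggestion does not account for the difference.

Transfection can certainly stress cells, and modified oligonucleotides can alter gene expression. To explain this rise, however, those effects would have to be substantially greater with the inhibitor than with the control. Both groups received a 2'-O-methyl oligonucleotide and were transfected equally, so whatever the chemistry or the delivery does to hoxd4 is already included in the baseline. The objection would have force if the comparison were with untreated cells, but the threefold increase is measured against cells that went through the same procedure. What differs between the groups is the oligonucleotide's sequence.

The measurements also support each other. Four independent experiments make a single unusually harsh transfection an unlikely explanation, and DNase treatment guards against genomic DNA contributing to the qPCR signal. The Western blots show, by a separate method, that the change carries through to protein. A twofold rise in protein is quite compatible with a threefold rise in mRNA, because protein levels also depend on translation and turnover, and blots are only semiquantitative.

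We can report that blocking miR-10a in MDA-MB-231 cells raises hoxd4 mRNA about threefold and its protein about twofold, as expected if miR-10a normally holds the gene's expression down.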